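Numbers established in one species carry its biology with them. A dose of the inhibitor BAY 87-2243 that stops respiration in human cancer cells leaves mouse melanoma cells still respiring, possibly because the binding site differs. The borrowed dose assumes human sensitivity.

Replication speeds borrowed between bacteria mislead too. They predict few half-copied chromosomes in a slow grower, yet a single gene near the replication origin can read high enough to look duplicated, probably because copying is also slow.

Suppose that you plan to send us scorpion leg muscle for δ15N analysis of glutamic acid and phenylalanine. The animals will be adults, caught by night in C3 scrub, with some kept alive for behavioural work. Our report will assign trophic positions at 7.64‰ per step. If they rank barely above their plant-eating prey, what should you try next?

Question the 7.64‰, which, like that dose and that speed, comes from other organisms. Spiders appear to widen the gap between these amino acids by only 1.9‰, and score about 0.75 too low unless their step is counted separately. External digestion and guanine accumulation are possible reasons. Scorpions also predigest food and produce guanine, so we would suspect an underestimate.

Please don't adopt the spider figure, though. Feed your live animals one uniform diet until their values stabilise, and send us both muscle and food. The scorpion's gap minus the food's gap is its enrichment, E. If E is well below 7.6‰, recalculate the wild animals as TP = 2 + (gap + 8.4 − E)/7.64.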